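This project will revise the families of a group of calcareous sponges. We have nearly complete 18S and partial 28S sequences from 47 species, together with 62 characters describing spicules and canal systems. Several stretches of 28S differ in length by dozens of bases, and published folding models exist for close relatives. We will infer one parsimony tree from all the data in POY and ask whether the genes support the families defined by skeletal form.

The customary procedure submits every gene fragment unaligned beside the morphology. That lets the alignment bend toward the skeletal tree, even under equal costs, creating the very agreement we intend to test.

We will therefore align to the folding models first, checking stems for compensatory substitutions. Positions that are secure across all species will be loaded as prealigned, with gaps retained as a fifth state and costs equal. Each ambiguous region will be a separate unaligned fragment, and a variable stem tip will share a fragment with its loop. Non-homologous helices will never share one. We will score each helix's presence once and omit nucleotides of novel helices without counterparts. The joint search will give morphology a weight of one, and we will report Bremer support.

This procedure has had little testing, and it preserves any errors in our structural alignment. We will therefore also run fixed sites, all sequences, and morphology separately, plus an unconstrained combined search. If a strong molecular clade disappears, we will examine whether adding morphology changed the implied alignment.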